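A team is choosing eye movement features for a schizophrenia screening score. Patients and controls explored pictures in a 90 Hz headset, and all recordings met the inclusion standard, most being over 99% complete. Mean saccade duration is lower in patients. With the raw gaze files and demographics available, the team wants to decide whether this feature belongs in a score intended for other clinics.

Start with one saccade covering n samples. If each sample fails independently with small probability p, the chance of damage is 1 − (1 − p)^n, or approximately np. With five samples, 1% loss thus touches about 5% of saccades. Loss concentrated around movements can touch more. Longer saccades are preferentially cut or discarded, which can lower the mean.

Approximate this distortion as linear in percent invalid samples, L:

`measured duration = true duration + bL`

Subtracting the control mean from the patient mean gives:

`measured difference = true difference + b × difference in mean L`

The last term remains whatever causes the loss, including schizophrenia itself. A score built on it could fail wherever tracking is better.

To estimate b, calculate L per participant and fit `duration ~ group + age + sex + L`, provided the groups overlap in L. Report b and the group coefficients with and without L, all with confidence intervals.

Advance the feature if its difference survives. Otherwise, treat it as unresolved, because L may also carry real information about illness severity.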